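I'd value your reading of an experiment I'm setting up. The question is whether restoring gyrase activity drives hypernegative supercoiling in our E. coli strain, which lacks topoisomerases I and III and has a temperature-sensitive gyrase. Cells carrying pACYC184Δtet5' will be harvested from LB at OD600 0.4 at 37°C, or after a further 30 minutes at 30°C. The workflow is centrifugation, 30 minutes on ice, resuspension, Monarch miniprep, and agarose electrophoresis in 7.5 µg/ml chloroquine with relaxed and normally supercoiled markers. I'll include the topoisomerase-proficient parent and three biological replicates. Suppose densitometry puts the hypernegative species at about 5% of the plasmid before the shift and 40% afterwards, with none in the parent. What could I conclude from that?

You could conclude that shifting to 30°C causes substantial hypernegative supercoiling when topoisomerases I and III are absent, which strongly supports restored gyrase activity as the driver.

Gyrase is the enzyme that introduces negative supercoils in E. coli, and the downshift reactivates your temperature-sensitive version. Without topoisomerase I in particular, the excess supercoils generated during transcription are poorly relaxed. A reproducible rise from 5% to 40% fits that mechanism, while the parent shows that cooling alone does not produce the species in normal cells.

Could the topology change during the 30 minutes on ice? Gyrase turnover and transcription are very slow near 0°C, so there is little to drive further supercoiling. Both samples also get the same wait, and the pre-shift cells emerge with only 5%, so chilling and handling do not by themselves generate much hypernegative plasmid. Any residual relaxation would tend to shrink the signal. Your workflow is fine for this comparison, and you can report a roughly eightfold increase in the hypernegative fraction after the shift.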